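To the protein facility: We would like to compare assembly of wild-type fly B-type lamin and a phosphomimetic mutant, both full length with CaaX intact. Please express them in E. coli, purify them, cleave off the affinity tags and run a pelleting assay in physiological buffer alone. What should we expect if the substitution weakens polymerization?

Reply: Tags can disturb assembly, but yours will have been removed.

Your readout records where a protein ends up without showing how it got there. Such measurements miss a fault when something else delivers the same outcome. In cells, a farnesyl group attached at CaaX can fasten a poorly polymerizing lamin to the envelope, so both its location and its photobleaching recovery look normal. This takes a lipid modification and a membrane. E. coli doesn't farnesylate proteins, and your tubes will contain no membranes.

Expect a weakly polymerizing mutant to leave more protein in the supernatant. The extra nonfarnesylatable constructs needed for cell imaging serve no purpose here. We will incubate your proteins at 0.1 mg/ml for an hour, spin at 12,000 g for 20 minutes, and compare soluble fractions alongside our usual nonpolymerizing control.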